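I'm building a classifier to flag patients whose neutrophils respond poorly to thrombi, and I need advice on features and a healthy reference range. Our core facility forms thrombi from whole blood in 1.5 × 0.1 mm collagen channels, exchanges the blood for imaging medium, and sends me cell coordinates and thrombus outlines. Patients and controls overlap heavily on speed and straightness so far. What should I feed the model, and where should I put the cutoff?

These coordinates come from cells responding to conditions in the chamber at the moment of filming. While blood flows, thrombi recruit platelets and probably release attractants that trail downstream, and healthy neutrophils crawl upstream. Once medium replaces the blood, those cells slow and lose their direction. Your controls can therefore resemble defective samples, and a cutoff fitted to these files would not measure the response you want.

Ask the facility to acquire the reference and patient data again during continuous whole blood perfusion.

1. Prepare channels with 0.2 mg/mL fibrillar collagen. Run hirudinated blood within three hours of collection, with 1 µM DiOC6 and 2 µg/mL Hoechst already mixed in.
2. Hold wall shear γ at 100 s⁻¹. With width w and height h, Q = γwh²/6 comes to 15 µL/min, so each run takes 0.45 mL plus dead volume.
3. Allow ten minutes of growth and film the next twenty, with no exchange or pause. Export thrombus outlines at successive times.
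4. Remove rolling cells after reviewing tracks and speed distributions. Extract crawling speed, step angle to flow, and distance from cell center to the closest current thrombus edge.
5. Benchmark each donor's distances against an equal number of random tracks with matching lengths and speeds, started at random locations in the same field.

Confirm that controls show upstream bias and proximity, then use those as donor-level features alongside speed. Derive the range from healthy donors and validate the cutoff on donors withheld from training. Expect roughly a fifth of healthy people to lack significant proximity, so that result alone cannot define a defect. Record medication too, because aspirin or platelet integrin blockade can remove direction while sparing speed.

Keep the old files out of the reference set. The size of the washout effect is poorly established, so request paired runs with and without the exchange to measure it on your equipment.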